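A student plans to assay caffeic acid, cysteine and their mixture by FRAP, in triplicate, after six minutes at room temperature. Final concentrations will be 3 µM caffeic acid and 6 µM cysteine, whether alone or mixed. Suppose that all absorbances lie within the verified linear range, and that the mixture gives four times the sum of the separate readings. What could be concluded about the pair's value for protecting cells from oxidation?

Model answer: A curved instrument response is the obvious objection, but it is excluded because every reading is within the linear range.

The weak point is that cooperation between two substances is being judged by a test that makes them react. A detection reagent creates intermediates under its own artificial conditions. If a second substance acts on those intermediates, the resulting signal can be large and reproducible while belonging only to the test.

In this case the reagent oxidises caffeic acid with cysteine on hand. The thiol may add to the quinone, recycle it or promote further oxidation, although none of these is proven. The mixture reads high, and the student risks announcing biological synergy on the strength of chemistry in a cuvette.

A fourfold result is within the known bias of FRAP. Two equivalents of an almost unresponsive thiol roughly double the signal of gallic acid, and caffeic acid with cysteine can reach nearly five times the sum. Exceeding an allowance of one or two extra electrons per thiol would not establish synergy either, since the bias itself tends to exceed that allowance. Nothing follows about cells.

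For the pair's total capacity, the student should use CUPRAC, read at 450 nm after 30 minutes, where the mixture should equal the sum within about 5%. For the phenolic contribution, the student should add 2.5 moles of mercury(II) acetate per mole of cysteine before the FRAP reagent, treating it as highly toxic and collecting the waste. The blank should be unaffected, and the masked mixture should fall to within about 10% of caffeic acid alone.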